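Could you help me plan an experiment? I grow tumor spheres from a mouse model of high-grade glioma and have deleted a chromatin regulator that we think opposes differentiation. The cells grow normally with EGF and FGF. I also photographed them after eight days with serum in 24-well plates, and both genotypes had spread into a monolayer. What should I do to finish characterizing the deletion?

I would repeat this and keep the cultures in serum for at least four to five weeks. Flattening at day eight says little about whether a few cells can survive the die-off and rebuild spheres, which is where your genotypes might diverge. Support for this comes mainly from human H3K27M lines, so try your mouse controls first.

Move to T25 flasks, as small wells may contain too few resistant cells. Put a million dissociated cells that have never seen serum into DMEM/F-12 plus 10% FBS, omitting B27 and growth factors. Keep companion flasks in stem medium. Replacing half the medium twice a week is reasonable. Put any floaters back, and don't split or discard cultures that look terrible.

Photograph weekly, then count floating spheres in ten random fields around week five. Multiply the average by the ratio of flask area to field area, and run three independent repeats.

For expression work, collect floating and attached cells separately, since attached controls may shut off your regulator and mimic the deletion. Should controls remain sphere-free for months, you need another readout.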